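A blank six-week scan seems to say that an implanted gel of bone precursor cells never held mineral. Under mouse skin, however, such gels can carry mineral for three weeks and then lose it unless a bone-inducing factor is supplied. Their own growth factors possibly give only brief support.

Equally, abundant transcription after long exposure to an introduced polymerase seems to say that silenced yeast chromatin offers little protection. Protection is actually strong in the first hours, and may be worn down through fleeting openings. Both errors treat the final state as a record of the initial one.

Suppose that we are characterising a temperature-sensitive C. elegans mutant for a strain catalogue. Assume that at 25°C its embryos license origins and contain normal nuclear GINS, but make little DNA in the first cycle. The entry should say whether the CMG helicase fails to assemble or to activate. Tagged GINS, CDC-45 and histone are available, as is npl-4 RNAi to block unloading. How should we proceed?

We again need to know an initial state that may not endure. Trapping CMG until mitosis would be convenient, but amounts to the six-week scan, with inactive helicase as the mineral. Loss of the activator SLD-2 leaves little mitotic CMG, conceivably because unfired complexes dissociate, so an activation mutant could be catalogued wrongly.

Because either defect can give bare mitotic chromosomes, skip npl-4 RNAi and watch initiation itself. At 25°C, film the female pronucleus from the end of meiosis II, alongside wild-type, cdc-45 RNAi and mcm-10 deletion controls. Either defect extends condensation, allowing chromosomal GINS to be compared with the nucleoplasm. Record failed assembly if GINS is absent from those chromosomes. If it persists, confirm that CDC-45 is present and record a probable activation defect.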